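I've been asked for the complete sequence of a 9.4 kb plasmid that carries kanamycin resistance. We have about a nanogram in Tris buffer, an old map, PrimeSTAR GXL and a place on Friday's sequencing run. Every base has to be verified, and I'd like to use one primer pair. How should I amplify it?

I need to read everything, including wherever the primers sit. A PCR product's ends come from the oligos, so back-to-back primers would hand me about 50 bases of the old map, right or wrong.

Facing primers could copy each other's sites by going the long way round. I'd expect their short product to swamp that, but with GXL on 8-11 kb circles it doesn't, for reasons unknown. The whole circle plus the overlap appears, only slightly less efficiently than with outward primers.

So I'll order facing primers in unique sequence, with 5′ ends 130 bp apart, and run 30 cycles with 2 minutes at 68°C. I'll purify the long band from 0.7% agarose, assemble it and merge the duplicated ends. Then I'll trim the terminal oligos and call each primer site from reads extending past that primer's 5′ end, which come from the internal copy.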